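Cleanup steps select by physical properties, and can remove the very material you want. Vimentin protein assembled with zinc forms thick bundles, but few appear by electron microscopy, probably because they attach poorly to the grid or wash away. Viewing the reaction unwashed under a light microscope reveals them.

Magnetic bead cleanup of single-stranded DNA loses the opposite extreme. At around 40% isopropanol, most strands under 40 nucleotides stay in the waste liquid, and keeping them takes more alcohol. In each case, yield falls and the survivors are unrepresentative.

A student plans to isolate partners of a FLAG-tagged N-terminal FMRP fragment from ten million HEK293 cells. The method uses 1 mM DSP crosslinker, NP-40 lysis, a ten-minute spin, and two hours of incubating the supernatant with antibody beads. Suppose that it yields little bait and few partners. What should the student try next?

Look for a step that sorts material before it is measured, since low recovery may reflect that sorting.

| Case | Selecting step | Material lost | Response |
|---|---|---|---|
| Vimentin | Probably grid preparation | Large bundles | Bypass the step |
| DNA | Bead binding | Short strands | Adjust the alcohol |
| FMRP | Clearing spin | Crosslinked bait | Adjust the DSP |

At 0.5–1 mM DSP, the fragment is mostly insoluble, probably because its assemblies become tied together. The poor yield could be blamed on a weak antibody or too little crosslinking, but extra antibody cannot capture pelleted bait.

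As with the DNA, the remedy is a change of concentration, though its size must be learned for this system. The fragment stays soluble at 1–10 µM, about 100 times below standard, so trying 500, 250 and 125 µM would miss the window.

The student should start near 10 µM for 30 minutes at room temperature, and test 0.5–100 µM alongside no DSP. After blotting equal cell equivalents of both fractions for bait and endogenous FMRP, the student should plot pellet signal over soluble signal and use the highest dose before either ratio clearly climbs.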